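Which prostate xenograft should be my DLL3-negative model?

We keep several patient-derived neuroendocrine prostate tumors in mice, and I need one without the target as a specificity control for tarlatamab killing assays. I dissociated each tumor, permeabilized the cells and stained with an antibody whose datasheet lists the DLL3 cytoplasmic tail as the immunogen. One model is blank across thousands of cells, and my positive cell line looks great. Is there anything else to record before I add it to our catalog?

Catalog it as "cytoplasmic epitope not detected" for now. Your control needs to lack the extracellular site that tarlatamab binds, and you have not looked there. If this model splices its tail differently, it could escape your antibody and still be killed through DLL3. You would then mistake on-target activity for nonspecific killing. Neither thousands of cells nor a bright, unrelated line rules that out.

Stain unpermeabilized cells from an untreated tumor with a validated extracellular antibody, ideally one matching the drug's epitope. Put your positive line through the same dissociation, since enzymes can damage surface proteins. Also run RT-PCR across the tail-encoding region in both samples and sequence the products, because overall DLL3 counts will not reveal an isoform.

If the surface stains and the tail is spliced differently, pick another model. If both stains are blank and there is little transcript, you have a reasonable control, within your detection limit.

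The splicing idea comes from very limited evidence in small cell lung cancer, so let these checks decide whether it applies to your model.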